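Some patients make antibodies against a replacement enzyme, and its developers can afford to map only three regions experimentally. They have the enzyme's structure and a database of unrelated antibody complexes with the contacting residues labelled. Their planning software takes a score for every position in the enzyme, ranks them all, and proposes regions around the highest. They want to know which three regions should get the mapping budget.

The choice of regions rests on a ranking of all positions, so derive the score for that population.

In the database, a residue escapes contact either because it is buried or because the antibody bound elsewhere. If a fraction b of non-contacts is buried, their amino acid distribution is

q(a) = b × core(a) + (1 − b) × surface(a).

The contact distribution e(a) resembles surface(a). Keeping only exposed residues sets b to zero, which pushes log[e(a)/q(a)] towards zero and leaves a weak signal. Keeping the core preserves the larger contrast. A separately fitted exposure term does not fully make up the difference.

Therefore, estimate q from all non-contacts, down-weighting redundant sequences and adding pseudocounts. Assign log[e(a)/q(a)] to each enzyme residue. At each position, add the values within about 22 Å, weighted by 1 − 0.8d/22 for Cα distance d. Use the biological assembly, and mix in exposure with a weight tuned on training families.

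After checking the ranking on held-out families, map the accessible residues of the three best distinct regions. Treat these as candidates, because a high score partly just identifies surface.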